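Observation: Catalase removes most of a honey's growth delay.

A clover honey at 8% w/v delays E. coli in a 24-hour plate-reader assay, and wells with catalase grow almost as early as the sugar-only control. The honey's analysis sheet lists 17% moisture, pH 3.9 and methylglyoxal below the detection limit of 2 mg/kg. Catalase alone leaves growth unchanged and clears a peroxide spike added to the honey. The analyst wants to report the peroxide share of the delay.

Curves like these arise when dilution allows honey's glucose oxidase to generate hydrogen peroxide, which holds bacteria back. Catalase destroys the peroxide, and growth begins sooner.

That interpretation needs extra care in honeys rich in methylglyoxal (MGO), such as manuka. Limited evidence indicates that catalase can weaken MGO inhibition too, so those samples need matched MGO controls with and without the enzyme. This clover honey has no detectable MGO, so there is no meaningful MGO delay for catalase to shorten. Go ahead with ordinary subtraction.

Find the time at which each well reaches 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to get its delay, D. The peroxide share is [D(honey) − D(honey + catalase)]/D(honey). Report it with the replicate error and the honey concentration.

Describe the small remainder as non-peroxide activity, and compare it with the sugar-only control to see how much sugar explains. The existing controls support the conclusion that peroxide causes most of this delay.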